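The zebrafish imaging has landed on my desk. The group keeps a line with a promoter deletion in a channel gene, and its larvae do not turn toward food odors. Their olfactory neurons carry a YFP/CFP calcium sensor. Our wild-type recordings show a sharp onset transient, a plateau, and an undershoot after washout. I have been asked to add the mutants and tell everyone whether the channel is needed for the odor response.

A cell can retain some of a gene's function even when a promoter mutation disrupts the behavior it serves. Any response I see in this line might therefore still run through the channel. Worm AFD neurons illustrate the danger, since their late CO2 rise grows with a tax-2 promoter allele but disappears with a null. I don't know whether our fish have a similar problem, so I will check directly.

1. I will obtain a true null and cross in the same sensor. This matters most, because the null tests requirement. The promoter line stays in for comparison.

2. I will look up which promoter drives the sensor and any rescue construct. Its activity might depend on the channel, so I will keep and genotype faint larvae. Sorting for brightness could discard the homozygotes.

3. I will sequence both lesions, since stock descriptions can be wrong.

4. I will measure resting brightness in every genotype, lengthen exposures where necessary, and pair each mutant with wild-type siblings at identical settings.

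5. I will start with roughly 10–20 larvae per genotype, spread over several days, and include water-to-water switches to reveal flow artifacts.

6. I will fix windows for the transient, plateau, and undershoot from wild-type traces. Each gets its own (Rf − R0)/R0, where Rf is mean YFP/CFP in that window. R0 comes from just before odor onset for the first two and just before washout for the third. An overall maximum would mostly report the transient, and an average would mix opposing changes.

7. Before declaring a phase missing, I will confirm that one of normal size would stand above the noise in my faintest recordings.

I will trust defects common to both alleles most. Activity left in the null points toward another pathway. Disagreement could come from residual expression, other affected neurons, genetic background, or sensor level, and restoring the channel only in these neurons would help me investigate it.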